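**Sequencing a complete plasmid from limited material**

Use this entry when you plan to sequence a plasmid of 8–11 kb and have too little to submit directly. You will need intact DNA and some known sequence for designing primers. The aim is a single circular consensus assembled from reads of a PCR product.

1. Design inward-facing primers spanning about 130 bp. With PrimeSTAR GXL, they yield both the short fragment and the full circle plus that overlap, whereas outward primers miss any gap between them.
2. Test both orientations on a dilution series, to see which suits your template.
3. Plan independent confirmation of important bases under the primers, because recovery of variants there is unproven.
4. If the inward pair gives a plasmid-sized band, gel-purify and sequence it, because it covers the circle without a gap.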